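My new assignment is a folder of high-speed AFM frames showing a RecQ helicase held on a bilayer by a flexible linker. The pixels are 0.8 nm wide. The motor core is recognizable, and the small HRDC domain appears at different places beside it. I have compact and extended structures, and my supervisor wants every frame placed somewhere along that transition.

I should train a classifier with a denoising decoder on simulated scans whose pose changes at every line. The linker lets the helicase shuffle during acquisition, serrating its outline. Ordinary whole-image fitting could sacrifice the little domain to match those serrations, despite a known tip and tight tilt limits.

I'll run dynamics from points along the transition, cluster the snapshots, and render thousands of them with varied orientations, tip radii of 1–3 nm and half-angles of 5–30°. The crucial ingredient is Gaussian jitter, redrawn per line around the original pose. My starting standard deviations are 0.9 nm for translation, 2.5° for tilt and 5° for rotation, with caps of 1.2 nm, 5° and 10°. If our frames look rougher, I'll increase them generously.

The loss is 100 × mean squared error against clean renderings plus state cross-entropy. I'll allow a million images and a few GPU-days.

Only after classification will I orient the winning state's central structure to the denoised frame. Simulated accuracy probably flatters this approach, so I'll inspect real outputs for preserved shape and believable tilts.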